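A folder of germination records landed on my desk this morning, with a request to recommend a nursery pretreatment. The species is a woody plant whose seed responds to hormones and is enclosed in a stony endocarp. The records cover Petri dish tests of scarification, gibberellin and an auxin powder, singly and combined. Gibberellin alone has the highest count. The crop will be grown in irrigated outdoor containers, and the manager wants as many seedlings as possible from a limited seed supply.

Copying out the top row could commit the nursery to a soak that does almost nothing in soil, while discarding the combination that works. Dishes retain chemicals and stay wet, but containers drain. Gibberellin might therefore need a scarified endocarp outdoors, and powder that fosters mold indoors might stop doing so. The mechanism is conjecture and the evidence is narrow, so I need container data for this species.

I will treat the folder as a guide to doses and inspect every combination, since averages can conceal opposing effects. Then I will request about 70 seeds apiece for an untreated control, each component alone, scarification plus gibberellin, and the complete sequence, however badly it placed. These must get the nursery's ordinary soil and irrigation.

Acid comes first, followed by neutralizing, washing and drying. Gibberellin follows, and the powder goes on once the seed is dry again.

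I will allow at least two months, then model live seedlings per seed as binomial, with treatment interacting with setting. My recommendation will follow the containers.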